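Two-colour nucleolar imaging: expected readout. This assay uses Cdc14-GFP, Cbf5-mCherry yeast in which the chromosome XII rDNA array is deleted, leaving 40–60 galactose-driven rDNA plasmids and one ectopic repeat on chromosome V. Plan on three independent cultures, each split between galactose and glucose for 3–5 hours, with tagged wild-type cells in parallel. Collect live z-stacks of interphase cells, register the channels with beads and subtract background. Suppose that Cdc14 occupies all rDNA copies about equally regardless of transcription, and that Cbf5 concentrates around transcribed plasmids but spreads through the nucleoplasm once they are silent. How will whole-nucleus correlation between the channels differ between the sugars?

A cell kept in galactose continues transcribing its plasmids, so Cbf5 gathers around the same DNA that carries Cdc14. A cell moved to glucose represses the promoter within minutes, and its remaining precursor rRNA is processed well within 3–5 hours. Growth slows as ribosome production stops, but existing ribosomes sustain the cell and both tagged proteins should persist. Selecting interphase cells avoids the anaphase release of Cdc14.

The chromosome V repeat could recruit Cdc14 independently of the plasmids. With equal occupancy, however, it holds only one share in 41–61, or about 2% of the bound signal, in either sugar. It would need many times that share to control a whole-nucleus correlation. Even if it remains transcribed and retains a little Cbf5, one faint shared spot would only slightly soften the change.

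The wait on the slide could also matter, since galactose cells mounted in glucose medium or carbon-free buffer would begin shutting down transcription. Prompt imaging in each culture's own medium avoids this.

The correlation should therefore be clearly positive in galactose and substantially lower in glucose, where Cdc14 stays on the plasmids while Cbf5 spreads out. It may approach zero, although shared nuclear shape and optical blur will probably leave a positive residual, especially with a generous mask. Wild-type cells should remain highly correlated in both sugars. The fall reflects Cbf5 leaving silent rDNA.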